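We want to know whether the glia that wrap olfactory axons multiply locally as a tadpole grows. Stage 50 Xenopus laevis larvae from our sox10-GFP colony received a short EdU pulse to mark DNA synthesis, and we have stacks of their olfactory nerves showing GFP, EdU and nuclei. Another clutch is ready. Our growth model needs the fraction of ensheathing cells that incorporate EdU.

A double-positive cell appears in such a stack when two things happen: it copies DNA during the pulse, and it expresses the identity marker. Dividing double-positive cells by marker-positive cells therefore gives the EdU fraction of whichever population the marker selects.

Here sox10-GFP selects a few round cells lying mostly at the nerve surface, with or without antibody enhancement. Their identity is unknown. If they are precursors, they could divide at a quite different rate from the wrapping cells, and if the transgene misreports Sox10, they might not be glia at all. Adding animals only makes the wrong fraction more precise.

The denominator should instead come from vimentin, which reveals approximately 300 fusiform cells throughout a nerve. The required quantity is f = EdU-positive fusiform vimentin cells ÷ all fusiform vimentin cells.

1. In the new clutch, trace axons by electroporating the nose with fluorescent dextran about three days before collection.
2. Give the EdU pulse, fix for one hour, and make horizontal slices 300 µm thick.
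3. Detect EdU, incubate with vimentin antibody diluted 1:250 for two nights at 4°C, and stain nuclei.
4. Acquire the nerve's full depth. In anterior, middle and posterior cross-sections, verify that vimentin-positive processes surround the traced axons.
5. With the EdU channel hidden, mark the nuclei of bipolar vimentin cells at all depths. Leave out bulb radial glia, round surface cells and the flat outer layer, whose putative fibroblasts can be recognized with fibronectin.
6. Reveal EdU and calculate f for each animal. Enter it in the model as the value for putative ensheathing cells.

Laboratories do not all agree on these marker patterns, and the sparse reporter labeling has not been quantified. Co-stain a few of your own nerves for GFP and vimentin before committing the clutch.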